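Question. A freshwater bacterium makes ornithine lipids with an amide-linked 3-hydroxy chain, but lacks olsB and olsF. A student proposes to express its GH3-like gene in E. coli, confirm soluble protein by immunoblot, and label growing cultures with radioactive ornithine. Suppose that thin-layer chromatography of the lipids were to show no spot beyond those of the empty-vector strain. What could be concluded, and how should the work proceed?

Model answer. Very little rests on a measurement of the enzyme itself, because the experiment controls only one of the two molecules to be joined. The other is left to the host. Whenever a reactant's availability is unknown, absence of product cannot distinguish an incapable catalyst from one with nothing to work on.

The uncontrolled reactant is free fatty acid. Its scarcity probably explains why an active GH3-like enzyme can yield nothing detectable in living E. coli, although this has not been proved. The blot would establish only that protein was present. The student could conclude that no product was detected in this host, but excluding the gene might mean discarding the very enzyme sought.

The candidate should be screened in crude lysate with all substrates provided. A suitable 200 µL reaction contains 100 µL of extract at about 1.5 mg/mL protein, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 35 µM radiolabelled ornithine and Triton-dispersed fatty acid. It is incubated for 30–60 minutes at 30°C before extraction and chromatography. A true product is missing from the empty-vector control and depends on ATP, magnesium and fatty acid. Full marks require separate reactions with palmitate and the expected hydroxy acid, since the latter can give a far fainter spot.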